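The medium around cultured intestinal worms can stay perfectly clear while carrying mycoplasma. An endotoxin test will not expose these bacteria either, since it responds to lipopolysaccharide, a molecule they do not make. A test that identifies a group by one trait overlooks every member without it.

**Worked case**

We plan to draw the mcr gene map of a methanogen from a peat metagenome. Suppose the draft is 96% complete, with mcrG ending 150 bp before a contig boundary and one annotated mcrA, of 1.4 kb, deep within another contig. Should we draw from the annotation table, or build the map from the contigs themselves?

The table also identifies things by a trait, a convincing open reading frame, so whatever lacks one is left out. A gene caller may pass over a brief stump of a gene as the endotoxin test passes over mycoplasma. The map would then wrongly show that mcrA had left its operon. Unlike the worm culture, this case can be checked using data already in hand.

Choose the contigs. In the methane-oxidising archaea ANME-1, the lone short mcrA may be an additional, truncated gene, with the operon's own copy reduced by assembly to an uncalled stump. Whether this methanogen is similar needs checking. Compare the final 150 bp with full-length mcrA, both as nucleotides and in six translated frames, and look around the short gene for the XerC/XerD-type integrases seen in ANME-1. Draw two loci if both sequences cover the same part of the reference in different surroundings.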